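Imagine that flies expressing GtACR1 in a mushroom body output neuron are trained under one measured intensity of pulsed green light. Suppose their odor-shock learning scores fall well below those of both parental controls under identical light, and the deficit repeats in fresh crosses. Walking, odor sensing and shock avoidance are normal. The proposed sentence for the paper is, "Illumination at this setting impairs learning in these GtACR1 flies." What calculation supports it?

Write a control's mean score at light dose d as C(d) = B + L(d), where B is baseline learning and L(d) is any effect of the light itself. Experimental flies add a term for the manipulation, giving E(d) = B + L(d) + M(d). Subtraction under identical light leaves E(d) − C(d) = M(d), estimated with sampling error. Using both parental controls guards against either transgene alone explaining the difference.

One dose thus measures M at that dose only. That becomes a problem when someone reads a null as showing that M is zero everywhere, or treats its sign as the neuron's valence. In some fly output neurons, learning effects are detectable at only certain doses, and activation effects on light preference reverse with brightness. Those claims need several doses.

Here M is clearly and reproducibly negative, and the sentence concerns only the setting tested. No value of M at another dose could contradict it.

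Compare the experimental group with each control as usual, give the differences with confidence intervals, state the irradiance, pulse pattern and duration, and keep the sentence.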